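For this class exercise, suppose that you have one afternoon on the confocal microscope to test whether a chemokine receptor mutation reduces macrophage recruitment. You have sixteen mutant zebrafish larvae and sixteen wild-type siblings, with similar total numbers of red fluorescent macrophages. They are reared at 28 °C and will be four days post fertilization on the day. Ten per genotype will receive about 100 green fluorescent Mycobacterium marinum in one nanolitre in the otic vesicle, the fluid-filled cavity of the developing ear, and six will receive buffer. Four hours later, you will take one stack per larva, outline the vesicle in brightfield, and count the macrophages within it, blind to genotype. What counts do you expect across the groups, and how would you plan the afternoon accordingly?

My first expectation is that bacteria attract more macrophages than buffer, and that the mutation narrows that difference. Similar macrophage totals rule out a simple shortage of cells, and blinding deals with counting bias. M. marinum will barely multiply in four hours, but early recruitment does not require growth.

What will the outline actually capture? From my knowledge of zebrafish anatomy, the ear at four days is a closed epithelial chamber, partly divided by the developing canals, with essentially no macrophages in its fluid. Responding cells must reach it and then cross its wall. Some can enter, but others may still be gathered outside at four hours. Counts strictly within the cavity could therefore be so low in wild types that a mutant has little room to fall. Using a flattened projection would raise them, but only by including cells above and below the ear.

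Buffer is unlikely to give a clean zero either. One nanolitre is substantial for a cavity I estimate at a few nanolitres, and puncture and stretching attract macrophages. The buffer groups already measure that, so they should stay.

Timing could also manufacture a difference. At five minutes per larva, imaging takes nearly three hours, so larvae injected together would be sampled anywhere from four to seven hours into the response.

My rough prediction is zero to two macrophages inside the vesicle after buffer in either genotype, a few in infected wild types, and something between in infected mutants if the receptor matters. I am fairly confident that counts will be small and overlapping, and much less sure of the exact values. All four groups could sit near zero, which would say little about the receptor.

I would begin injecting four hours before the session, in small batches mixing all groups and staggered to match the imaging pace. Each stack would cover the vesicle plus a fixed margin of about 50 micrometres, with that whole volume chosen beforehand as the main blinded count and cells inside the cavity recorded as a subset.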